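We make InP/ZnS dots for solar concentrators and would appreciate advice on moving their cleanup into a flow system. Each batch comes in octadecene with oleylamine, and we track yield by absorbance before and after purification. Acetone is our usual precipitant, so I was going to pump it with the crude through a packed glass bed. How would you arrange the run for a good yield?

Absorbance in a bed's eluate comes from dots retained in oil on the packing. Precipitates do not attach unaided, so acetone will probably disappoint. Methanol leaves that oil intact.

InP is untested, so first shake crude with methanol and nonporous octadecyl-silanized beads, looking for fluorescent coatings under ultraviolet light. If they appear, load with methanol. Taking VE as the volume eluting 99.5% of a dye pulse, rinse with 2 VE of methanol before giving ethanol, the harsher extractant, about 0.5 VE. Cut that short if dots leak, then collect in hexane.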